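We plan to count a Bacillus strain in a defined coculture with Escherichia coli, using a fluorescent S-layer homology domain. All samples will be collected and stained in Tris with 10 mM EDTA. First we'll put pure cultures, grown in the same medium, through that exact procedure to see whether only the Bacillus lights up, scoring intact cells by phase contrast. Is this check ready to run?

Fluorescent debris would be the common objection, but scoring only intact cells deals with it. I also paused over staining in a buffer that disturbs the cell surface, because material removed by handling can pass for material that was never present. EDTA can turn E. coli dark to such a domain even when untreated cells label, probably by releasing a surface ligand. Anyone mapping natural binding range needs untreated cells of every species.

That mistake arises only when darkness after treatment is taken to describe the native surface. You are asking whether two organisms can be told apart in your counting buffer, and every real sample will receive the same treatment. If EDTA suppresses E. coli labelling in the check, it will be there to do so in the counts.

Run it as written, and proceed to the cocultures if the Bacillus cells label consistently and the E. coli stay dark.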